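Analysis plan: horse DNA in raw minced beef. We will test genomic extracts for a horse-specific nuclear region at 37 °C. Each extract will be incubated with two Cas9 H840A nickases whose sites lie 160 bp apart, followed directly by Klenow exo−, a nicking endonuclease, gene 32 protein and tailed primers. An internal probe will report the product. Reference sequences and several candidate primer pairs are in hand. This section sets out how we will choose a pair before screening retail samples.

For each candidate, we will delete the tail and flap-binding bases and calculate the nearest-neighbor melting temperature of the remaining 3′ overhang. Both overhangs must exceed 50 °C, an empirical cutoff, and any that fall short will be extended inward. Flap-segment values will not determine ranking.

Whole-primer values are unsuitable because bound Cas9 appears to stop the approaching polymerase. Initial copies therefore offer the second primer only its overhang site, where gene 32 protein further destabilizes pairing. A weak overhang could leave copying linear and make adulterated beef test negative.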